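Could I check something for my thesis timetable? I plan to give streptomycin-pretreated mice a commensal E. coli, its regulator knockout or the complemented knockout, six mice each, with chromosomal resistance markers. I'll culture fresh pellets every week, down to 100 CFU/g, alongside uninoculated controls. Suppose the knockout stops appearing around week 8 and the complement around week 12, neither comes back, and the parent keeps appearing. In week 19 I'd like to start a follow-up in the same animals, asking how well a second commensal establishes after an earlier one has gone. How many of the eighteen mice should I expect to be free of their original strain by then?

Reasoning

The obvious count is twelve, with the six parent mice still colonised. But what does a negative pellet measure? At 100 CFU/g, one colony corresponds to about 10 milligrams of faeces. A mouse passes a gram or more daily. It could shed around a hundred live cells a day and often test negative.

Do repeated negatives settle it? From week 8 or 12 to week 19, you plate only about 70 to 110 milligrams per mouse. That makes steady shedding near the limit unlikely. It says little about shedding at a few cells per gram. It says even less about cells held in mucus or tissue. Your markers are chromosomal, so marker loss is a small concern. Uninoculated controls reveal contamination, but cannot reveal hidden survivors.

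Wouldn't such a small population wash out? In the lumen, it probably would, since contents turn over in hours. Attached cells need only replace their losses. These strains have already lasted two or three months, and their decline may reflect suppression by the recovered flora. That can leave a small reservoir.

Would so few cells matter? They would if you give streptomycin again to admit the second commensal, as I assume you will. Your original strains are presumably resistant. Going from a hundred cells to a billion takes about 23 doublings. At one or two hours each, that is a day or two. Survivors could fill the niche just as the newcomer arrives.

I would expect about twelve culture-negative mice, but I would not count on any being free. Hidden carriage is a real risk, though I cannot put a reliable fraction on it. Around week 16, give those twelve streptomycin again and culture whole pellets by selective enrichment for a week or two. Treat the uninoculated controls identically. Schedule the follow-up only for mice that stay negative, and allow in your timetable for that being few or none.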